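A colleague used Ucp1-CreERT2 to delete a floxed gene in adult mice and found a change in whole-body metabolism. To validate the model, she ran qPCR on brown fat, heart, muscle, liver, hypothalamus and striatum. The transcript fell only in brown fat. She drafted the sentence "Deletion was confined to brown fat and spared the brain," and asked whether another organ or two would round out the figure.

Her sentence goes beyond her data. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while target mRNA stays unchanged in all her comparison tissues. Adding plausible organs would probably miss this small structure in the brain ventricles. Even a sample containing it could look normal. Losing cells' contribution f to a transcript shifts qPCR by −log2(1 − f) cycles, only 0.03 cycles when f is 2%.

She should let a reporter choose her tissues.

1. Cross this exact driver to Rosa26-tdTomato, since constitutive Ucp1-Cre may behave differently.
2. Match her experimental age, tamoxifen schedule and housing temperature. Include Cre-negative mice for background and uninduced carriers for leakiness.
3. Survey organs broadly under a fluorescence stereomicroscope, then section them, including the ventricles with the choroid plexus intact.
4. In her floxed mice, dissect each positive site separately and test for the recombined allele, or probe the deleted exon in situ. Reporters can recombine more readily than her gene.
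5. Recheck any tissue where her protocol activates Ucp1, such as white fat after cold exposure. Deletion there requires Cre and tamoxifen to coincide.
6. If the gene could influence metabolism from an additional site, confirm the attribution with an independent driver or local deletion.

Until then, she can write: "Target mRNA was reduced in brown fat but not detectably in heart, muscle, liver, hypothalamus or striatum. Reporter recombination has been described in a small fraction of choroid plexus cells with this line, a site we did not examine."

The evidence for that site is limited and qualitative, and establishes neither target gene loss nor a physiological effect. The driver remains highly selective for brown fat, and the caveat matters little if the choroid plexus does not express her gene.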